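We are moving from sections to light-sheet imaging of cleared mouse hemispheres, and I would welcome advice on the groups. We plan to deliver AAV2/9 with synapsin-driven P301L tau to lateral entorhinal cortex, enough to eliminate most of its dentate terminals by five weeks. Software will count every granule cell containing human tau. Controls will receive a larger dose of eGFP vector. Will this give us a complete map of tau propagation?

Labeled granule cells arise in this model as the incoming projection is destroyed, and the labeling is not peculiar to tau. Co-injected eGFP appears in scattered target neurons as well. They probably pick up vector from dying terminals and express it, although they might instead absorb leaked protein. Given alone, eGFP stays within the healthy pathway even at the larger dose. Imaging the whole hemisphere will only count that misleading contrast more thoroughly.

Add mice given 2 billion particles each of the tau and eGFP vectors together, beside mice given 3 billion of eGFP alone. Clear them all at five weeks. Confirm that both antibodies penetrate to the granule layer, and use the same eGFP detection settings across groups. Inspect the detected cell bodies by eye, since there will be few. Measure entorhinal neuron survival and terminal loss in the same volumes.

If the mixed injection produces eGFP-positive granule cells, present your map as the distribution of tau-containing neurons and drop the claim of tau-specific propagation.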